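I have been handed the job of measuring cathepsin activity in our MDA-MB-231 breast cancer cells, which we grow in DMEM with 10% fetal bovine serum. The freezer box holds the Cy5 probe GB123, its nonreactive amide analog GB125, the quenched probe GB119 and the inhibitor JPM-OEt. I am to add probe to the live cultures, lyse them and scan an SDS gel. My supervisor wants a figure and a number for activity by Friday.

I should count only bands that JPM-OEt suppresses and GB125 fails to label, and quantify each separately. My first instinct was to total each lane, trusting SDS to strip off unreacted probe. But these cells sit in serum, and non-quenched probes label albumin without their warhead, in a way that survives electrophoresis. Lane totals would overstate activity and understate inhibition.

So I expect a strong band near 66 kDa with both GB123 and GB125, even after inhibitor. That alone will be no reason to suspect a tube mix-up. GB119 should label albumin only weakly, although it may miss cathepsin B.

I will pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO, then add each probe at 1 µM for four hours, keeping one well for vehicle alone. I will scan the whole gel and look for cathepsins B and L at roughly 24–35 kDa. If GB125 labels anything there, I must investigate before scoring it.

The evidence is qualitative and covers one probe family, so I need to measure albumin's share on my own gel.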